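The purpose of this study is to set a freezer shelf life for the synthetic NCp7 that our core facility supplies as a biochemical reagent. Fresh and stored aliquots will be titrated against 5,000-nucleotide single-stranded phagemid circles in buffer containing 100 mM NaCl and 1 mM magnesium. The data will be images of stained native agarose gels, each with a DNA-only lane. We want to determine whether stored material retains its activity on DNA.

The primary endpoint will be the protein concentration giving the greatest migration ahead of free DNA. Active NCp7 compacts dilute circles, which speeds them through agarose. We will hold DNA at 1 ng/µL, about 3 µM nucleotides, and bracket 0.3–0.4 µM protein, where fresh material should approach saturation. Upward smears and well signal will be tabulated separately as aggregation. Counting them as activity could pass damaged stock, since protein unable to bind zinc can aggregate DNA without accelerating it. Smeared reactions will be repeated more dilute at the same ratio to look for compaction.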